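To find the pacemaker in a zebrafish heart, biologists use a fluorescent reporter that lights up its cells. It also faintly labels the heart's outer covering. In one double mutant, those covering cells pile up on and within the atrial wall, so a heart missing its pacemaker seems to have an enlarged one. A label that serves well in normal tissue can mislead when the tissue's population changes.

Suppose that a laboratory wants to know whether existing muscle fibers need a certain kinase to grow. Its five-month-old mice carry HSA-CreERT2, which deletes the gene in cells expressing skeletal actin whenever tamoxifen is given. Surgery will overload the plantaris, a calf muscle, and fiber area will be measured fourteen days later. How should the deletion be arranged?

Here too, one gene's activity defines a cell type in a tissue that is about to change. The actin promoter corresponds to the reporter, and overload to the mutations. The extra cells descend from satellite cells, the muscle's stem cells, and switch on actin as they differentiate. Tamoxifen during overload appears to delete the gene in them too, probably before they fuse with fibers. If that cripples them, poor growth would be blamed on the fibers.

Laboratories report mixed results, but trust this driver as fiber-specific only while satellite cells are resting. Unlike the fish reporter, it can be restricted by timing. Give five daily doses ending two weeks before surgery, and none afterward. Confirm deletion in unoperated muscle, and check for it in sorted myogenic cells, including differentiating ones, three to seven days into overload. Fusion will bring intact genes into the fibers, so measure the restored expression by in situ hybridization instead of suppressing it with more tamoxifen.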